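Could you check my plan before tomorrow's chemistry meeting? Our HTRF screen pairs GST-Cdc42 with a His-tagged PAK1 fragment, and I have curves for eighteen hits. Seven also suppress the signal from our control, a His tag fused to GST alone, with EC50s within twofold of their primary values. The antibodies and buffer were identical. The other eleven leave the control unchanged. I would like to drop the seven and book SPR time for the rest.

Go ahead and drop the seven. A counter-screen can wrongly condemn real binders when its tagged protein includes a binding partner or a close relative, because binding there may itself lower the signal. Yours is just His-GST, with no Cdc42 or PAK1 to bind. Inhibition at comparable concentrations therefore points to interference with the tags or detection.

Take the eleven into SPR against GST-free Cdc42, remembering that their binding site is unknown and could be on PAK1. Then check disruption of the native complex by co-immunoprecipitation, normalised to recovered bait.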